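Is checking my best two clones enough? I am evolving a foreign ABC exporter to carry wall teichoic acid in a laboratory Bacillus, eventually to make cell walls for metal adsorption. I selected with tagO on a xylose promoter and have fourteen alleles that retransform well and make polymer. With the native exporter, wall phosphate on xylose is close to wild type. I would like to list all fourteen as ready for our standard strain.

The usual shortcut is to check a couple and assume that similar wall content means similar demands, but your phosphate comparison used an efficient exporter. It does not tell you whether a barely adequate one will cope with native tagO expression. Most of your alleles could fail, although the evidence is too thin to predict a fraction, and your best two cannot represent the rest.

Compare each clone's polymer per cell mass, colony size and shape with both reference strains to spot marginal function. Then do the test that counts. Take a strain with untouched tagO, add an inducible native exporter elsewhere, and keep it induced while swapping each allele into the native exporter locus. Preserve the promoter and ribosome-binding site. The backup stops you from selecting suppressors along the way.

Spot dilutions of all fourteen with and without inducer, including native and unmutated foreign exporters, and compare count ratios and colony sizes. Delete the backup from those that grow, since it may leak, and recheck polymer. List only those as ready, and describe the others as rescuing on xylose.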